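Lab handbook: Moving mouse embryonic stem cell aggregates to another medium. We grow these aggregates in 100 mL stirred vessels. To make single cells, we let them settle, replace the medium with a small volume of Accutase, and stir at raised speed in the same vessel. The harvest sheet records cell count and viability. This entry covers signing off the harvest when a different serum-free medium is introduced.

Most people check viability first, but it can exceed 80% with half the cells gone, because lysed cells are never counted.

1. Sample the fully suspended culture before settling, and record the remaining volume, to establish what was there.
2. Digest the sample unstirred for the same time, so that enzyme exposure matches. Count, correcting for concentration.
3. Divide total harvested cells by pre-harvest density times remaining volume. This exposes missing cells.
4. Require recovery comparable to the old medium's. A shortfall suggests medium-dependent shear sensitivity, which is unproven, so test slower stirring.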